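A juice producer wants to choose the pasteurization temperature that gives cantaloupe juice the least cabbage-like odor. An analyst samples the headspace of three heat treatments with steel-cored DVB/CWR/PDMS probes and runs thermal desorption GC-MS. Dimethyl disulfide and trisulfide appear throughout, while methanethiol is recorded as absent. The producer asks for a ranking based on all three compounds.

**1. What must happen before ranking?**

Remeasure with a thin-film SPME device and one glass-jacketed PDMS stir bar, which combine surface area with capacity. Suspend both, conditioned, above 3 g of juice plus internal standard in a sealed 20 mL vial. Extract unstirred for 150 minutes at 40 °C, desorb together splitless at up to 240 °C, and calibrate in juice.

**2. Why could the existing data select the wrong temperature?**

Steel-cored probes can miss methanethiol entirely, even with carbon in the coating, so a thiol-rich juice could look clean. They may also inflate the trisulfide signal, sometimes severalfold. Oxidation of thiol on steel would explain both effects, but remains unproven.

**3. How would you know the new ranking is sound?**

Results differ among laboratories, so test the sampler in this juice. Spike methanethiol near 10 µg/kg, since large additions can hide failure. Add it alone, since mixed standards conceal conversion. Look for a clear thiol peak without growth in either polysulfide, then rank only on differences that exceed replicate scatter.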